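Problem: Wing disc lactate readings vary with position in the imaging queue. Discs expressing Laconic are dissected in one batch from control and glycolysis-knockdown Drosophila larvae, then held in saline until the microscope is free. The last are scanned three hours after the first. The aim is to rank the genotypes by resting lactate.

A quick ranking could mistake time in saline for a genotype effect. The discs may not need to stay alive, since Laconic retains relative differences in briefly fixed adult fly brains. Support is limited to that tissue, so validate discs first. Bathe them in PBS with or without 40 mM lactate, fix in ice-cold 4% paraformaldehyde for 30 minutes, rinse, and mount. If lactate lowers YFP/CFP, fix both genotypes identically straight after dissection and image later, reading higher ratios as less lactate. Otherwise, image live with matched delays.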